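When can a pathway matter and still seem irrelevant? Germ-free mosquito larvae need bacteria to develop. Given a heavy inoculum, they do as well on certain metabolic mutants as on normal bacteria, probably because the added cells arrive full of nutrients. A light inoculum exposes the mutants' shortcomings.

Wheat that cannot store surplus zinc is sterile whether or not zinc is added to its compost, because compost already holds enough to poison the flowers. The metal's importance shows when washed seedlings, moved to sand and perlite and fed very little zinc, set seed.

In both, the background provides so much of something that the intended comparison makes no difference.

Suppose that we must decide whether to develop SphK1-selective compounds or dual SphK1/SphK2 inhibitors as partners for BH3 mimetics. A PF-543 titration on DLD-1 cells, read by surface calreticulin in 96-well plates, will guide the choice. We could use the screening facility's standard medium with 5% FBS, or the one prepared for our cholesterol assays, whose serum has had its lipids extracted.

Standard serum corresponds to the inoculum and the compost, since it brings ready-made sphingosine-1-phosphate (S1P), the kinases' product. This probably conceals SphK1 inhibition, so we might abandon selective compounds prematurely. An inoculum can simply be made smaller, but cutting serum also cuts growth factors.

Take the second medium. A micromolar requirement in the first would not prove that both kinases need blocking.

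1. Plate in complete medium for 24 hours, then rinse.
2. Treat for 20–24 hours in 5% delipidated FBS, with ordinary FBS in parallel and a submaximal stimulus in each.
3. Judge SphK1 at 100 nM PF-543, which can suffice after delipidation. Regard 5 µM as nonselective.
4. Restore albumin-bound S1P to its ordinary level, which should suppress the gain if S1P is responsible.
5. Confirm the isoform genetically in delipidated serum, and test S1P-rich conditions before expecting efficacy in animals.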